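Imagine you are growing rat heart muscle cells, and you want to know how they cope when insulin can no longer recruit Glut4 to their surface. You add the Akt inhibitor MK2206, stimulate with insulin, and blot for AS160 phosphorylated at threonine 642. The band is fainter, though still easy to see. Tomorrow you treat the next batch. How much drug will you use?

That blot cannot tell you. In fat cells, Glut4 recruitment can be gone while much of this phosphorylation survives. Keep adding drug until the band vanishes, and you overshoot. So measure surface Glut4, with and without insulin, across a range of doses, and stop at the first that removes insulin's effect. Then supply Akt2-W80A, which resists the drug. If recruitment comes back at that same dose, Akt inhibition caused the block. Not every lab sees this mismatch, so compare both readouts in your heart cells yourself.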